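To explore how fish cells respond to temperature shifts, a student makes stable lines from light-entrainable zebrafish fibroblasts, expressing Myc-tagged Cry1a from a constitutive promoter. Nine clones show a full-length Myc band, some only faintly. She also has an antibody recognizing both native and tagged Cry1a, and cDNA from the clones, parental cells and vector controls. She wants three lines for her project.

**Question 1. Can she save work by first dropping clones with no more total Cry1a than the parent?**

No, because she could lose working lines. Cry1a inhibits Clock-Bmal, which drives native cry and per genes. In mammals, PER protects CRY from breakdown, so sustained repression may cut both native supply and stability. Total protein can then sit below parental despite abundant mRNA and stronger repression.

**Question 2. What should decide her choice?**

Target repression should decide it. She should assay a direct target such as per1b in all nine, matching lighting, harvest time and culture format. She calculates 2^(−ΔΔCt) against controls with a stable, nonglycolytic reference, then picks clones whose decrease reproducibly exceeds control scatter. A weaker native Cry1a band adds support. Temperature responses play no part in selection.

**Question 3. Must a good clone have low total protein?**

It need not. Support for that outcome is slim and may not extend to fish. If she sees it, she should check cry1a mRNA for silencing, consider epitope masking, and compare independent clones.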